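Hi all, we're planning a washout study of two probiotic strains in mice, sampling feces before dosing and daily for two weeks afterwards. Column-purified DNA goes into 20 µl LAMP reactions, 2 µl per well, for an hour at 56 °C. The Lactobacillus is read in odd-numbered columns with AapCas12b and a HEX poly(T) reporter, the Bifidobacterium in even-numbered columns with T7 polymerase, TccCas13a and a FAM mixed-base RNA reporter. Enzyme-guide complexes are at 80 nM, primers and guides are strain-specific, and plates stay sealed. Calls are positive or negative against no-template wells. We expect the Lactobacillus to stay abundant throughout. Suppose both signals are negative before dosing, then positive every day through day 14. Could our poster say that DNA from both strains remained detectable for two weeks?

The calls rest on no-template wells, which lack fecal extract as well as target. Could the extract alone produce a signal? Carried-over RNase could cut the FAM RNA reporter, and resident gut bacteria could offer related sequences. But the predose samples contain the same kind of material, purified the same way, and they are negative in both assays. Together with strain-specific primers and guides, that makes either explanation unlikely.

After dosing, the samples should also contain abundant Lactobacillus DNA, which neither the blanks nor the predose samples have. Could that keep the Bifidobacterium signal positive after the strain has gone? In a shared reaction, I would wonder whether activated Cas12b might cut the RNA reporter. Here, though, the enzymes and their reporters occupy separate wells. The Bifidobacterium wells contain no Cas12b and no Lactobacillus primers, so that route is closed. HEX fluorescence would have to cross both a well boundary and a filter set to be called as FAM, and I have no reason to expect that.

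LAMP makes a great deal of product, so carryover could mimic persistence. However, the plates stay sealed, and contamination widespread enough to turn every day positive should also show in the no-template wells. Nonspecific amplification over an hour is possible, but it would still have to supply the sequence the guide recognizes. Fecal inhibitors would tend to cause false negatives, which cannot explain this result.

That leaves the wording. Positive or negative calls cannot establish abundance, viability or colonization, and mice may reingest shed material. The proposed sentence claims only that the DNA was detectable, which holds in any of those cases.

Yes, I would say with high confidence that DNA from both strains remained detectable in feces for two weeks after dosing, and I would run the study as planned.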